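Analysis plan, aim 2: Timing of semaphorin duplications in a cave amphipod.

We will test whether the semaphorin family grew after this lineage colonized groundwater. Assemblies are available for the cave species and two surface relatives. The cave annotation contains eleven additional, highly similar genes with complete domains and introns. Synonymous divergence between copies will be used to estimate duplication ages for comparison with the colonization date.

Dating will follow identification of the repeated unit, because intact, spliced genes can belong to a multicopy endogenous DNA virus, whose divergence would not date host duplications. We will extend a consensus of shared flanks to its termini and search it for viral polymerase, capsid and envelope genes. Element copy number, calculated as nonoverlapping matched assembly length divided by consensus length, will be compared with the eleven additional genes, and each gene's position will be verified. In all three species, virus-borne and unresolved copies will be reported separately. Only host paralogs will be dated.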